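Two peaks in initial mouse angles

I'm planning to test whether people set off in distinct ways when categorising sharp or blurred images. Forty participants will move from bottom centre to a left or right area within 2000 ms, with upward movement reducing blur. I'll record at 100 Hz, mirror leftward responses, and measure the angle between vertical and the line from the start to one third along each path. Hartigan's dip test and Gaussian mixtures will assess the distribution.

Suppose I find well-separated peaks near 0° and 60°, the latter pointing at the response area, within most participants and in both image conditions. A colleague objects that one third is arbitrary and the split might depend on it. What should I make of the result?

The angle from the start to a point on the path summarises the net direction travelled up to that point. A reading near 0° means that the cursor has gone essentially straight up, and one near 60° means that it has headed essentially straight for the response area. Mirroring puts left and right responses on the same scale, so the peaks are not simply the two response sides. Measuring very early would mostly capture jitter, while measuring very late would pull every angle towards the target. One third sits sensibly between those extremes.

For that choice to create the split, a single kind of movement would have to fall into two separate clusters at that point. Yet the angle changes smoothly as a path bends. If people set off in one general way and curved by varying amounts, you would expect one broad or skewed peak. Even if they all rose first and turned at varying times, those turning partway through the first third would fill in the intermediate angles. A path that spent half of that stretch rising and half heading for the target would read roughly 30°. Well-separated peaks mean that such paths are uncommon. Moving the measurement point somewhat would shift the peaks and reassign some trials, but the upward and direct starts would still differ.

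Finding both peaks within most participants rules out the pooling of people with different habits. Finding them in both conditions shows that the split does not come from pooling sharp and blurred trials.

You can therefore conclude that people set off in two distinct ways, either upward, in the direction that reduces blur, or directly towards a response, and that most individuals use both. Report the dip test, the mixture means and the weights for each condition, stating that they were measured at one third of the path.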